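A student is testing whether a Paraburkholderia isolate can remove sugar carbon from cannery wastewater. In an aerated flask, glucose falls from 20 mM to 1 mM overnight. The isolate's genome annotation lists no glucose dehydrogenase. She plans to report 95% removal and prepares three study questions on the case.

**What could that figure get wrong?** It counts any glucose oxidized to extracellular gluconate as removed, although all six carbons remain. Gluconate can hold most of the supplied sugar until cells use it later.

**Doesn't the genome exclude this?** No. Cultures can accumulate gluconate without an annotated glucose dehydrogenase.

**What should she calculate?** She should measure glucose, gluconate and any 2-ketogluconate in the starting wastewater and successive cell-free samples. With their sum S in mM, net sugar carbon consumed is 6 × [S(0) − S(t)] mmol/L.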